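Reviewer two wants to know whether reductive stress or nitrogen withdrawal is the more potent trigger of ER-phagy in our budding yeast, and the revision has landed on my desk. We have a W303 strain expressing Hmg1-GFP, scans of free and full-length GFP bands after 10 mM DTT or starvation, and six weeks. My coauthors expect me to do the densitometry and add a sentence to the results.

What would that densitometry measure? The reporter has to enter the vacuole and then be digested. Our DTT dose exceeds the 8 mM that blocks vacuolar protease activity in this yeast, so I could mistake undigested ER for ER that never moved, and name the wrong winner.

Could I trap autophagosomes with a fusion mutant and count those carrying membrane? In pombe I would. Here, DTT makes ER whorls that go straight into the vacuole, so I'd undercount it again.

That leaves watching arrival. I'll put an mCherry lumen marker into our strain and photograph untreated, DTT and starved cells side by side at 12 hours. GFP glows while still attached to Hmg1. My score will be background-subtracted vacuolar green signal over whole-cell green signal, less the untreated score. It isn't a validated measure, and pH shifts could distort it, so I'll book electron microscopy as a cross-check.

The reply will rank the treatments by delivery, for this dose and time only. The old scans can stay in the paper, labeled as reporter processing.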